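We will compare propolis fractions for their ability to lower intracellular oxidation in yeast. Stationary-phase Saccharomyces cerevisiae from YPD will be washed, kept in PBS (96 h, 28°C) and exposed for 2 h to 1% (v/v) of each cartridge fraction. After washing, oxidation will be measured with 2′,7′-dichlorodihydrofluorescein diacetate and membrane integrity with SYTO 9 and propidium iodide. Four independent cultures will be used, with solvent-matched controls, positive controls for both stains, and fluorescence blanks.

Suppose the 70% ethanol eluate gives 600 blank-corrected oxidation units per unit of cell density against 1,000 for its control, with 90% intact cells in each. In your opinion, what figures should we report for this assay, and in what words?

The comparison is well controlled. The eluate contributes about 0.7% ethanol, which the solvent control matches, and the readings are corrected for background and cell density. Membrane integrity is equal, so dye loss from damaged cells is an unlikely explanation for the decrease.

Starved stationary cells are hardier than growing ones, which raises the question of whether they could conceal toxicity or skew the response. That would matter for a claim about dividing cells. Here, both groups share the same physiological state, and integrity was measured in the cells being compared, so naming that state in the result is sufficient.

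The ratio is 600/1,000, or 0.60. Calculate it for each of the four cultures and give the mean with its standard deviation or confidence interval. I would write: "In stationary-phase S. cerevisiae, 2 h with the 70% ethanol eluate at 1% (v/v) lowered intracellular oxidation, measured as dichlorofluorescein fluorescence, by 40% relative to the solvent control (600 versus 1,000 units per unit cell density; n = 4), with 90% membrane-intact cells in both groups."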